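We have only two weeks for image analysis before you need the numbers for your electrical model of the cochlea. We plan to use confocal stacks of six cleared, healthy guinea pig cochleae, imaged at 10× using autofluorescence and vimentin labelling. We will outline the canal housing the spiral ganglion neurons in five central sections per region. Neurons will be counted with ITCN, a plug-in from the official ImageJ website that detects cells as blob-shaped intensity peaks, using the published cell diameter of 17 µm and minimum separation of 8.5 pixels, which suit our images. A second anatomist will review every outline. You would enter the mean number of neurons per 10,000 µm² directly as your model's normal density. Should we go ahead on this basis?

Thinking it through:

The density is a count divided by an area, and the second anatomist checks only the area. That leaves me wondering what the count contains. ITCN finds intensity peaks of about the right size, but cannot tell which cells made them. Autofluorescence is not specific to neurons, and vimentin is present in satellite glia, Schwann cells and connective tissue. A bright glial rim around a dimmer neuron could give several peaks or none, while touching neurons could merge. Suitable diameter and separation settings limit these errors without establishing that each mark is a neuron. Any bias would recur in all six cochleae, so a 20 percent miscount would survive averaging and enter my model intact.

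Resolution worries me less. A 17 µm soma is far larger than the roughly one micrometre lateral resolution of a typical 10× objective. Depth matters more, because a cell appears whenever part of it lies within the optical section. For an illustrative 10 µm section, the sampled depth could approach 27 µm. However, I can treat the result as a section density, and the thickness is recoverable from the acquisition settings if I ever need cells per volume.

Clearing could also shrink the tissue. A 5 percent linear contraction would raise areal density by about 11 percent, but it leaves neuron number unchanged, and the outlines give me canal areas on the same scale. Unlike that scaling, mistaken cell identity would change how many neurons I put in the canal.

I would go ahead with one addition before entering the mean. Have the anatomist count neurons, blind to ITCN's marks, in one section per region from each cochlea, then compare missed and false detections. If they agree within about 10 percent without a regional trend, I will use the automated values, and otherwise the manual ones. This should take a few days. I am unsure whether ITCN will prove biased, but confident that reviewing outlines alone would not reveal it.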